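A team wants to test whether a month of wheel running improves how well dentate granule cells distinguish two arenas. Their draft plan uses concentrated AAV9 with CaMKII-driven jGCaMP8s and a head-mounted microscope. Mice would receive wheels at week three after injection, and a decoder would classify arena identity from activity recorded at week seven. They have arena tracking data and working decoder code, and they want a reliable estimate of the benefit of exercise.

Question 1. Why might the most sensitive indicator give a misleading decoding score?

Strong expression of jGCaMP8s or GCaMP6s in granule cells can cause generalized seizures, most often 6–8 weeks after injection. Week seven falls inside that period. The score could reflect an epileptic network, and sedentary controls would not remove the problem, because exercise might alter the seizures themselves.

Question 2. Which change matters most?

The team should switch to GCaMP6f, which seldom causes seizures when delivered similarly, and tolerate fewer detected events. They should pilot dilutions for the entire schedule with lenses implanted and keep the lowest usable dose. Merely swapping promoters does not assure safety. Imaging sooner does not either, since implants may advance the onset.

Question 3. How can they verify the preparation?

The evidence is sparse, so they should record EEG, EMG and video for 24–48 hours every week in pilots and GFP controls, confirming suspected seizures by eye. They should report any affected mice, analyze them separately, and compare runners with sedentary animals at equal times after injection.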